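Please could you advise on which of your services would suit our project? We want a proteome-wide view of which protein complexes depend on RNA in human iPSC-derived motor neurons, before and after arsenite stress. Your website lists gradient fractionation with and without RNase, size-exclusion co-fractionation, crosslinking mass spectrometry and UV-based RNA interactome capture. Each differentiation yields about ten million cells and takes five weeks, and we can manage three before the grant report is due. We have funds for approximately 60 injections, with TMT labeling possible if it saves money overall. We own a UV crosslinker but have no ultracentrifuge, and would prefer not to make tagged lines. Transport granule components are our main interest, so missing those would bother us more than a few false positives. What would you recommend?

I'd recommend gradient fractionation with and without RNase, using TMT. It measures RNA dependence directly, accommodates large complexes and needs no tagged lines, and the service covers the ultracentrifugation.

- Split each differentiation into untreated and arsenite arms (typically 0.5 mM, one hour), then divide each lysate for mock and RNase treatment.
- Twelve gradients of twelve fractions give 144 samples, fitting nine TMT 18-plexes with reference channels. Six injections each totals 54.
- Clear lysates gently and count the pellet among those fractions, since granules sediment readily.

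Input is tight at 2.5 million cells per gradient, so pilot spare cells first, blotting for FMRP and G3BP1. Compact granules may shield their RNA and be missed, so pilot digestion at 150, 450 and 600 mM NaCl with matched mocks. Adopt higher salt only if it reveals RNase shifts while mock complexes stay intact.

If input proves insufficient, UV capture with an organic-phase method is the fallback, though it only identifies direct binders. Size exclusion resolves granules poorly, and crosslinking mass spectrometry needs more material.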